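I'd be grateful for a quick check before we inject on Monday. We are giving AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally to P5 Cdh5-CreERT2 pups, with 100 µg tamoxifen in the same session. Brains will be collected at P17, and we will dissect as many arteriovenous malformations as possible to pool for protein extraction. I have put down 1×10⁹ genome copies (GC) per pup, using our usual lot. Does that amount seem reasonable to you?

Lesion number in this model rises with vector dose, at very roughly one lesion per 1.6×10⁷ GC. Your dose should therefore give several dozen per brain, perhaps 60.

That burden is a problem when people need a few separate malformations in mice that live to adulthood. They often take 1×10⁹ GC to be small, when their purpose calls for about 3×10⁷ GC and some two lesions per animal. You are collecting twelve days after injection and pooling all the lesion tissue you can get. Abundance helps you, and adult survival does not enter into it, so go ahead with 1×10⁹ GC.

Prepare 1×10¹¹ GC/mL in PBS with 0.001% Pluronic F-68 and inject 10 µL under anaesthesia, with the tamoxifen given subcutaneously in corn oil. Give Cre-positive controls empty vector and tamoxifen. Watch the pups daily and apply your humane endpoints, since bleeding can occur in the brain, spinal cord or spleen. The expected yield is approximate, so count lesions in the first litter before deciding how many brains to pool.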